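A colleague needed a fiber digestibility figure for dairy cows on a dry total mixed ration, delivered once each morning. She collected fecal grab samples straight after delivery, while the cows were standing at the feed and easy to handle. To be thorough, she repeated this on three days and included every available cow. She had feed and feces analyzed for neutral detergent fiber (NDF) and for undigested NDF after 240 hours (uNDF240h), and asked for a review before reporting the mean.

Sampling whenever cows are easiest to handle is common practice, but it captures just one point in a daily cycle. Under this feeding routine, fecal uNDF240h tends to bottom out 0–4 hours after delivery and approach its peak around hour 12. Fecal NDF moves proportionally less, so calculated digestibility follows the marker. Her mean is probably low, perhaps by one to three percentage points, and extra cows or days cannot remove an error they all share.

She should collect again for three days, about 8 hours after delivery. Alternatively, she can average samples from hours 12 and 24, letting the high and low roughly cancel. Using dry matter concentrations, she then calculates:

Digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

If resampling is impossible, she should label the figure a likely underestimate and leave it unadjusted, because that range is only a rough allowance. The recommended hours rest on limited evidence, so she should check them against round-the-clock composites from several cows.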